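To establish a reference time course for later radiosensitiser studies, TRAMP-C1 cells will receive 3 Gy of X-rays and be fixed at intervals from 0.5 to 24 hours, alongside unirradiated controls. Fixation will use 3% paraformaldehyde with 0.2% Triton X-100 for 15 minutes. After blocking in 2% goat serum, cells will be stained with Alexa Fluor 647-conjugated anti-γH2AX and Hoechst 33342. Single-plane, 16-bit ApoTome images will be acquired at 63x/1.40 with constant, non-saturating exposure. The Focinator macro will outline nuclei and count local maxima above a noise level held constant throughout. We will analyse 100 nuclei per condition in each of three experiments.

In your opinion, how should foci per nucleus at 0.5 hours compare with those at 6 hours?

A dose of 3 Gy produces roughly 60–120 double-strand breaks in a diploid G1 nucleus, and more in cells with extra DNA. Phosphorylation of H2AX around these breaks peaks at about 30–60 minutes. Most breaks are then rejoined over the next few hours, and their foci disappear with some lag.

The main measurement risk is that crowded early foci merge into single maxima, while small, dim ones fall below the fixed noise level. Later foci tend to be larger and better separated, so the apparent decline could be compressed. If the true number falls roughly threefold, however, early detection would have to be about three times less efficient to erase the difference. An optical section at 63x/1.40 should contain a few tens of foci across a nucleus some 10–15 µm wide, with lateral resolution of roughly 0.3 µm. Most should be separable, so modest undercounting is likely but a flat or reversed result is not.

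Background maxima and replication-associated γH2AX could also add counts, particularly in a proliferating tumour line. These would have to rival the radiation-induced signal to obscure the trend. Constant acquisition and detection settings should keep the noise contribution similar across times, and the unirradiated controls measure the baseline. Accumulation in G2 may raise the later count somewhat, but is unlikely to offset repair.

Foci per nucleus should therefore be clearly higher at 0.5 hours than at 6 hours. As a rough estimate, 20–40 foci per section at 0.5 hours should fall to between a quarter and a half of that after background subtraction, remaining above control at 6 hours and approaching it by 24 hours. These counts describe one optical section and underestimate the total breaks, but they provide a suitable reference for radiosensitiser studies using the same settings.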